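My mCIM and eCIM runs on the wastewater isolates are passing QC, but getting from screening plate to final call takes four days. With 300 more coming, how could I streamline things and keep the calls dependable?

I'd set up mCIM and eCIM together from a single purification plate, which gets you a call about two days after picking.

- On day 0, streak one well-separated colony onto blood agar.
- On day 1, use that plate for identification, freezer stock, meropenem susceptibility and both tests, with a purity plate from the broth.
- On day 2, read everything, interpreting eCIM only for mCIM-positive Enterobacterales.

Work in batches of 30 to 40 with prealiquoted broth and controls each run. Keep the full 4-hour and 18 to 24-hour incubations, since shortcuts need validating. Identify before testing, because Aeromonas and Stenotrophomonas have intrinsic metalloenzymes and mCIM is unreliable for Acinetobacter.

If the budget allows, multiplex PCR on day 1 is faster and catches dual producers that eCIM misses, leaving only PCR negatives for mCIM.

Resolve meropenem-susceptible or PCR-negative positives by serine-inhibitor testing or sequencing before counting or dismissing them. They may be real, but at this heavy inoculum a weak serine enzyme can occasionally turn both tests positive.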